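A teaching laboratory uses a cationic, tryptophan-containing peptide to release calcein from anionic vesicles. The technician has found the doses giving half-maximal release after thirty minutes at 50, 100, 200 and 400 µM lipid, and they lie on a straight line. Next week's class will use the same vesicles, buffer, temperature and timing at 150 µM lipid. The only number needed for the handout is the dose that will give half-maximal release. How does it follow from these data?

Total peptide is bound plus free. If equal release requires an apparent loading x per lipid, the bound term at lipid concentration L is xL. Partitioning gives the free term xW/K, where W is water concentration and K the apparent partition coefficient. Hence the dose is P = xL + xW/K.

Trouble arises when x and K are read as actual binding, which calls for measuring free peptide spectroscopically. The handout needs only an equally effective dose within the tested range. Fit the line and read off P at 150 µM.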